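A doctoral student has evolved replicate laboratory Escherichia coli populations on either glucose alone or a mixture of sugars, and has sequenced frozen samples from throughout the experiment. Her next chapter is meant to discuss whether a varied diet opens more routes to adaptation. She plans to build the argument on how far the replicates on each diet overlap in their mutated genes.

Compare the diets both with and without mutations detected at only one time point in their population, removing them before listing genes. Argue from the persistent version, and show both.

The reason lies in the sampling. Enduring mutations are rediscovered, whereas each sample brings fresh transients. If n samples each add r private genes per population, a pair's Jaccard index falls from shared/union to shared/(union + 2nr). A diet with higher r thus seems to offer more routes despite equally repeatable lasting change. Frequency cutoffs only reduce r, and subtracting chance overlap leaves 2nr in place.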